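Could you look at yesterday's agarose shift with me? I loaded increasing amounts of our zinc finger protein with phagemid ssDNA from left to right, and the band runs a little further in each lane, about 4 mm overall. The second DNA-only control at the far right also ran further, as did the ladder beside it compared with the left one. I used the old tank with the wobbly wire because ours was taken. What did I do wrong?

Most likely your only mistake was using that tank. The right-hand ladder and DNA-only control contain no protein, yet they also ran further, so the drift comes from position on the gel. A loose electrode wire changes the distance between the electrodes across the tank, making the field stronger on one side. The other candidate is a gel cast or run off level, which gives uneven gel thickness or buffer depth, followed by a tray sitting crooked.

You can still get something from yesterday's image. Rotate it so that the wells are horizontal, then draw a line between the two DNA-only bands. If the protein lanes fall on that line, there is no detectable shift. If they depart from it progressively with dose, there may be a real effect, though I would want it repeated. Either direction counts, since some small, basic proteins compact circular ssDNA and make it run faster. Check also whether the free band fades or material collects in the wells, since either can indicate binding.

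Next time, use your usual tank, level the casting tray and cover the gel evenly with 3 to 5 mm of fresh buffer. Run at about 4 V/cm, keep the controls on both sides, and load the concentrations in shuffled order so that position cannot mimic a dose response. To confirm the fault, run the same ladder across a level gel in each tank, although I would simply unplug the old one and label it for repair.

If the straight gel shows no shift, look at the binding conditions. EDTA can strip zinc fingers, so leave it out of the reaction, loading mix, gel and running buffer, and include 10 to 50 µM zinc salt and a reducing agent such as 0.5 mM TCEP in the reaction. A few small proteins will also barely move a whole phagemid, so the fallback is a labelled 30 to 60 nt oligo on 6% native acrylamide. Run the duplex version too, since many zinc fingers prefer it.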